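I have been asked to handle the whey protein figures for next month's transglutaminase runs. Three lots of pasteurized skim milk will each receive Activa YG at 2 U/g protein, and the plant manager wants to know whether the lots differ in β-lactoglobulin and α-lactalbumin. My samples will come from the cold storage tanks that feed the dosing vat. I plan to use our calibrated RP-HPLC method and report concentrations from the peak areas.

Seeing Activa YG and whey peaks in the same job makes me pause. Once pasteurized skim milk has been incubated with that preparation, its whey peaks can look as large as ever, or larger, while its monomer bands dwindle on a non-reducing gel. For milk leaving the vat, I would need that gel, with an equally heated enzyme-free control, before saying the whey proteins had been preserved.

My samples come from the storage tanks, though, before any preparation goes in. They contain neither the enzyme nor its accompanying ingredients, so whatever causes the disagreement in treated milk cannot be acting on them. This is ordinary untreated milk, for which RP-HPLC is suitable, and the question is only how the lots compare.

I will prepare all three alike, inject them with our usual β-lactoglobulin and α-lactalbumin standards, read the concentrations from the calibration curves, and correct for dilution. No gel is needed. The manager will get the HPLC values as the whey protein concentrations of the incoming lots.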